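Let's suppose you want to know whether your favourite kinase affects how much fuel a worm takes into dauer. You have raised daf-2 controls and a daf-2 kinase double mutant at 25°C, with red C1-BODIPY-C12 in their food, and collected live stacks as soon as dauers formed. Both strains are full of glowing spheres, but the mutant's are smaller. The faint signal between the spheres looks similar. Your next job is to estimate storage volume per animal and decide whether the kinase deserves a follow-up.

Which signal goes into that volume? If you trained on L4s, you will dismiss the spheres as gut granules, measure the faint material and perhaps drop the kinase. But what this dye shows changes with stage. In a newly formed daf-2 dauer, most bright spheres are lipid droplets, so you would have thrown away your phenotype. Perhaps the fat laid down before dauer causes the change, though that explanation is untested.

Start with your timing. Did the dye go in at L1? Dauers won't eat it. Were both strains imaged about 48 hours after the L1 temperature shift? Droplets are largest near 32 hours, so mismatched timing can create a size difference.

Now comes the experiment I most want you to remember. Take the gut granules away. Cross in glo-4, and image at the same stage with the same dye and settings. Are the spheres still there? Then granules contribute little. Have they gone? Then they probably were granules, and you need fixed staining to measure droplets.

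Next, show that they behave like droplets. Oil Red O or fixed BODIPY should give the same pattern, including smaller spheres in your mutant. CGI-58::GFP should outline the red spheres. I prefer it to ATGL-1::GFP, which comes off droplets when CGI-58 is missing. And when you ultracentrifuge a lysate, the labelled spheres should float with the triglyceride.

If all that holds, segment the spheres, calculate each volume as πd³/6, where d is the diameter, and sum them per animal. Call them C1-BODIPY-C12-labelled lipid droplets, and give the stage and labelling method.

Say "most", without a percentage, because the support is narrow and the mutant test is qualitative. Check again if you move to aged dauers, starvation, pheromone or Nile Red. And when you return to L4s or adults, go back to suspecting gut granules.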